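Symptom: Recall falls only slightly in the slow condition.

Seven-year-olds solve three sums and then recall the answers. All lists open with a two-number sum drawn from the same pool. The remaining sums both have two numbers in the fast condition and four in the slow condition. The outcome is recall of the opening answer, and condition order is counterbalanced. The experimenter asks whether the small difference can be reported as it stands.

Forgetting can look too small when the answers held longest come disproportionately from short sums, because children recall those better than multi-step answers. Check, therefore, which sums produced the scored answers. Here they are all two-number sums in first position, so own sum length cannot differ between conditions.

Proceed with the usual within-child comparison, counting recall as correct when it matches the child's original answer. Report the difference and its confidence interval without further adjustment, describing it as the effect of later processing, including both time and interference.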